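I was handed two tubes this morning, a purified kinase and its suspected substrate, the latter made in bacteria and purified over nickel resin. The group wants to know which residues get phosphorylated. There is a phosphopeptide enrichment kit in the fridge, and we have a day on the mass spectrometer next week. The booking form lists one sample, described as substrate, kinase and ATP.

One sample would only let me say that sites were detected. I can't assume this protein gives no signal by itself. The host, a contaminating kinase or carryover could each supply phosphopeptides, and enrichment makes traces visible. Reports vary on how much this matters, so I need to test our batch.

Would one extra tube without kinase do? No, because the background is intermittent. Something seen with probability p escapes n independent runs with probability (1 − p)^n. At p = 1/3, even three controls miss it about 30% of the time.

So I'll book at least six samples, three with kinase and three with just substrate and ATP. All get a β-casein spike and the same digestion, enrichment and search, and the controls run first. Besides tallying identifications, I'll integrate each phosphopeptide in every file and normalise to the spike, which can reveal background the search overlooked.

I'll credit the kinase only where the signal rises reproducibly above the controls, judged against replicate scatter, and I'll show both conditions for every site.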